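When you make polymer microparticles in a stirred emulsion, it is natural to treat magnetic stirrers set to the same rpm as interchangeable. Yet changing the stirrer alone can shift mean particle diameter by about a third, with little change in shape. That shift is easy to mistake for a formulation effect, and close agreement among replicates on one stirrer does not rule it out.

The evidence comes from a single pair of stirrer models, where the shift appears when 0.1% w/v PEG-PLGA in dichloromethane is injected coaxially into 5% w/v polyvinyl alcohol at a set speed of 1000 rpm. Whether it extends to other stirrers, speeds or formulations, or to processes where a homogenizer or microfluidic junction sets droplet size, isn't established, so check before assuming those are unaffected. Swapping stirrers is still fine when a shift of this size couldn't change your answer.

Slower stirring gives larger particles, and so does a shorter stir bar. One guess is therefore that stirrer models deliver different agitation at the same setting because of their motors or design. Alternatively, an individual unit could simply be worn or miscalibrated, since running about a quarter slow would be enough to explain the gap. In that case, two units of the same model could also differ.

Whichever is right, start by using the same physical stirrer throughout a comparison, with the bar, vessel and needle fixed. Establish a reference formulation on that setup by making three independent batches and measuring at least 200 particles. You can tell this is working when the batch means agree well within the smallest size difference you care about. Judge this by the scatter between batch means, because individual particles vary widely even when batches agree.

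If you need a second stirrer or a replacement, check it before pooling results. Make three batches of the reference on each stirrer with the same setting, bar, vessel and needle. Record the actual bar speed and bath temperature, which will show whether one unit runs slow or warm. Then compare the mean diameters.

If both the gap between means and the batch scatter are well within the effect you care about, treat that pair as interchangeable under those conditions. If the gap exceeds the batch scatter and you need both stirrers, the first thing to try is running every condition on both and modeling formulation, stirrer and their interaction, which doubles the combinations to run. If you cannot afford those runs, keep the whole comparison on one stirrer.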